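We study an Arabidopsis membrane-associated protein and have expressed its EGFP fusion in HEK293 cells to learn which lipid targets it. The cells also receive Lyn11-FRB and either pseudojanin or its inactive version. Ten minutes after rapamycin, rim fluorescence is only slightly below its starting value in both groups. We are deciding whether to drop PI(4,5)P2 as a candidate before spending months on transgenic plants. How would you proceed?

Nearly flat traces arise when a protein stays bound after the lipid is gone, but also when little releasable protein was there to begin with. Lyn11-FRB expression can create the second situation. Your inactive control carries the same anchor, and expressing results relative to the start conceals any earlier loss. This has been seen for one oligomerizing protein, and its mechanism and generality are unknown, so test it directly.

1. Make the comparison that matters most. Without rapamycin, image your fusion by itself, with Lyn11-FRB, and with all components. Add a free EGFP dish. Hold expression, total DNA and imaging time constant, and put lipid reporters in different dishes because they may compete with your protein.

2. Measure mean membrane intensity M and cytosolic intensity C. Compare L = 100 × M/(M + C) across dishes without rescaling, and examine any clusters the protein usually forms.

3. Work out what total release would look like. The normalized signal would end at 100 × L(EGFP)/L(baseline). If the EGFP floor is four-fifths of your baseline, losing everything still leaves 80%.

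4. Should the anchor depress L, reduce its dose or change the tether. Trust the change only once localization returns and rapamycin still dislodges a PI(4,5)P2 reporter. Should L be unaffected and far above the floor, read your traces as evidence about short-term retention.

5. Before dropping the lipid, leave out the anchor and co-express constitutively active 5-phosphatase IV for roughly 14 hours. Include inactive enzyme and the fusion alone. Verify that a PI(4,5)P2 reporter becomes cytosolic while a phosphatidylserine reporter remains bound.

Keep PI(4,5)P2 as a candidate if only the active enzyme reduces localization. Long depletion can affect recruitment or assembly, or act indirectly, so test direct binding on PI(4,5)P2 vesicles. Prepare them with and without phosphatidylserine, which can strengthen binding.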